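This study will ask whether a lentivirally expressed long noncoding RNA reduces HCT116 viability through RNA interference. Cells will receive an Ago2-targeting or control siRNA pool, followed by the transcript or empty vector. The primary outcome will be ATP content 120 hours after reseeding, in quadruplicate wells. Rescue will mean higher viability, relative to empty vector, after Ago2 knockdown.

We will first analyze a parallel lentiviral arm carrying the seed-acting shRNA shL3, normalized to scrambled shRNA within each knockdown condition. A transfected control is insufficient because, in HCT116 derivatives, Ago2 loss blocks siRNA toxicity while expressed shRNAs remain toxic. As findings vary between laboratories, this arm checks the behavior of our own cells. Failure to rescue the transcript will weigh against RNA interference only when shL3 is rescued. We expect shL3 toxicity to persist, in which case an unrescued transcript will be classified as inconclusive.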